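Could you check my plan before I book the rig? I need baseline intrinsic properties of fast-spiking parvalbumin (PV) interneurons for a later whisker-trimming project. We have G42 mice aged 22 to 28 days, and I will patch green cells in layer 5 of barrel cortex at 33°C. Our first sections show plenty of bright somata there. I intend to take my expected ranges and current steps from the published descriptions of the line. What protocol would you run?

Go ahead with the published values. Borrowing them becomes risky when a line is taken outside the region where it was characterized, especially if labeling there is sparse or displaced. The transgene may then mark another cell type, as with the high-resistance, adapting G42 cells of piriform cortex. Barrel cortex is neocortex, where G42 is established as a marker of fast-spiking PV cells, and your labeling looks ordinary. You need no extra mouse line to establish identity.

1. Set your expectations at roughly 65 MΩ input resistance, a 4 ms time constant, 0.4 ms spike half-width and maximum firing around 200 Hz. Individual cells will scatter around these figures.

2. Sample at about 50 kHz, with the low-pass filter near 10 kHz, to resolve the narrow spikes. Balance the bridge and compensate pipette capacitance.

3. Calculate step size as the desired voltage change divided by input resistance. At 65 MΩ, 50 pA gives a little over 3 mV. Average several sweeps at −50 and −100 pA to measure resistance, time constant and sag.

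4. Depolarize in 50 pA increments until the cell fires, then use finer steps around that level. Expect rheobase to be several hundred picoamperes.

5. Continue upward until the firing rate levels off. Measure the maximum rate and divide the last interspike interval by the first. The ratio should be only a little above one.

6. Monitor access resistance and bath temperature, and apply quality criteria chosen in advance. Poor access or a cool bath can broaden the recorded spikes.

Keep the same ages and settings for the trimmed animals. In your report, describe the sample as G42-labeled fast-spiking cells, since the line labels a subset of PV neurons even in neocortex.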